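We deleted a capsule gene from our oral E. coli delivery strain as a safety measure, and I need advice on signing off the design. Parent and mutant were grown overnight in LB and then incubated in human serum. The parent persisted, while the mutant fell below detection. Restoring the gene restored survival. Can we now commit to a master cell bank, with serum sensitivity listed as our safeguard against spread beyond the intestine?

What catches my eye is that every culture came from LB. Your comparison shows that the deletion matters in that medium, but the safeguard has to work in cells that grew in a gut. E. coli can switch from dying in serum to multiplying in it when grown in minimal medium first.

Hold off on the bank. Grow parent, mutant and controls side by side in LB and M9 with 0.4% glucose, using washed starters and only essential supplements. Match their growth phase, wash them, and mix one part cells with nine parts normal or heat-inactivated serum. Plate at zero, one and three hours, and repeat on other days.

Claim the safeguard only if the mutant's CFU(t)/CFU(0) falls well below one in normal serum after both media. Fecal cells appear to follow the minimal-medium pattern, although few strains have been examined. If you can, and especially if the media disagree, colonize germ-free mice with the mutant for five days. Test their fecal bacteria directly, since regrowth may erase the gut-adapted state.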